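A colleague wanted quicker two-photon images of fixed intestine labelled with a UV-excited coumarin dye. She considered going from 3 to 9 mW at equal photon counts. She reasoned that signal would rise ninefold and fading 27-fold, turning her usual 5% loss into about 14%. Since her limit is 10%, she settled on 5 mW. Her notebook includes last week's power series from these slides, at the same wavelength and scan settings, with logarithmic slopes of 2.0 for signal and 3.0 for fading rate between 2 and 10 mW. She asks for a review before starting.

Her reasoning is sound, and she should proceed at 5 mW. The square and cube calculation misleads when the exponents are borrowed from a different dye or preparation. Fixed, mounted DAPI near 590 nm, for example, appears to bleach with an exponent no higher than 2, so a cubic assumption can needlessly rule out a faster setting. Her exponents, however, were measured on her own slides, with the same settings, across a range that includes every power she considered. The values for DAPI have no bearing on her choice.

At equal photon counts, dose changes by the power ratio raised to the bleaching exponent minus the signal exponent. That difference is 1 for her slides, so dose is proportional to power. Assuming exponential decay, 9 mW would lose 1 − 0.95^3, or about 14%, just as she calculated. At 5 mW she will lose about 8% and need only 36% as many frames.

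She can start the batch with that frame count and give the finished images her usual check for damage.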